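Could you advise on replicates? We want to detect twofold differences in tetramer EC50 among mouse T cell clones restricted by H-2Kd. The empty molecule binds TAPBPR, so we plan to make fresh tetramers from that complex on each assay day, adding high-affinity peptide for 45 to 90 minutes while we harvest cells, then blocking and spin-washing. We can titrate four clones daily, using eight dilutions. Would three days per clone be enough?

Before counting days, look at the step in which one occupant of a protein has to give way to another. If that handover is slow, stopping early leaves a mixture whose composition depends on the clock. Washing won't even things out, since the old occupant stays with the protein until it is displaced.

Your tetramers might therefore retain different amounts of TAPBPR each day. EC50s would run high, and clones tested after the shortest loading could look least avid. Replication would not remove the upward bias.

For H-2Kd this is only a suspicion. It comes from H-2Dd, where even high-affinity peptide leaves TAPBPR attached after an hour and exhaustive washing, at a cost of roughly 2.5-fold in EC50.

Start with the procedure that clears H-2Dd: a tenfold molar excess of peptide, overnight at 4 °C. After blocking and washing, run a gel beside a no-peptide sample. The TAPBPR band at 45–50 kDa should be absent, and you should shorten loading only if a time course shows it vanishing sooner. Then estimate day-to-day scatter with one verified batch, and choose your replicate number from that.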